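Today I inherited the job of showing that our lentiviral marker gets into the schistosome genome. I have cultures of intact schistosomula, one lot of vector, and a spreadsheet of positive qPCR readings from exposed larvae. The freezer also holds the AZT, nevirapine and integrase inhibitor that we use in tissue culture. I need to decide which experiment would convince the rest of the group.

My instinct is to reach for those drugs, but what would an unchanged signal tell me? Very little, because in whole schistosomula I should expect that even with integration. I couldn't just blame poor AZT activation, either, since nevirapine skips that step and can fail too.

So I need to disable the vector before it meets a worm. I'll split DNase-treated stock, give half two hours at 65°C, and apply equal doses. At 24–48 hours, I want early and late cDNA near background in that arm, and clearly less provirus with both sets of retrotransposon anchors.

Could intact particles simply be ferrying DNA inside? Yes, so I also need junctions. I'll demand a vector end with at least 30 unique host bases at mapping quality 30, drop duplicates, and pool sites within 250 bases. Direct joins at the terminal CA get their own column, probably a short one.

Heat sensitivity plus those junctions will be my argument. The drug insensitivity isn't widely replicated, so I may check it on the side, with mammalian cells to confirm the stocks work.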